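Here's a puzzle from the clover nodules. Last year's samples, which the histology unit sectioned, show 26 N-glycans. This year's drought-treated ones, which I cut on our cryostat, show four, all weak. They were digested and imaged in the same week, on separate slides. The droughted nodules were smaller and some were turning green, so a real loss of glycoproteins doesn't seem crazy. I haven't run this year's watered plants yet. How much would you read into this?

Very little yet, because treatment is confounded with preparation. The histology unit probably supplied fixed paraffin sections, whereas unfixed nodule cryosections can give few or no N-glycans, probably because they lose protein in washes or digest poorly. They can also carry signal-suppressing OCT. Greening does suggest senescence, so some real loss is possible.

1. Ask how last year's samples were processed, and check your spectra for polymer peaks 44 Da apart, which suggest OCT.
2. Have intact nodules from both of this year's groups formalin-fixed and paraffin-embedded (snap-frozen ones are fine). Run them on one slide, with identical heat retrieval and a control glycoprotein spot. If both are weak, suspect preparation.
3. Results with frozen tissue vary between labs, so check by running watered cryosections too. If only cryosections remain from the drought group, try formalin-fixing, washing and heat-retrieving them, but validate that against a paraffin control.

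If only the droughted nodules stay weak across several plants, score pink and green ones separately and confirm the loss in extracts.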